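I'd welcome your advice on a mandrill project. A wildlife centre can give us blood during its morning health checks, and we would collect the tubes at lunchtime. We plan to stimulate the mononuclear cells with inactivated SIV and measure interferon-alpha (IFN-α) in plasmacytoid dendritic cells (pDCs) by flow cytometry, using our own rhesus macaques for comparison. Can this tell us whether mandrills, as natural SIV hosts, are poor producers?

The IFN-α response to inactivated SIV can start very early and fade at different rates between species. With inactivated SIVmac239, mRNA in mangabey and macaque mononuclear cells rises several hundredfold by 2 hours, but only the macaque level stays up overnight. That pattern isn't established for mandrills, so begin with cheap precautions and check the timing yourself.

1. Drop the lunchtime pickup. Isolate and stimulate each sample promptly, at the centre if necessary, and match the interval for your macaques. Mangabey pDCs seem to lose much of their responsiveness after a few hours' wait. This is an impression rather than a settled finding, but if mandrills behave similarly, your schedule could create a species difference.

2. Include unstimulated wells and a positive control with 10 µM CL097, a TLR7 agonist. It makes a little over half of mangabey and macaque pDCs stain, though mandrills may differ. Confirm that your antibodies recognize mandrill targets.

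3. Add brefeldin A at 10 µg/ml about 2 hours after stimulation, and stain at 18 hours. Waiting longer sounds sensible, but the drug can't retrieve secreted cytokine. On limited, informal evidence, a block at 2 to 4 hours finds more responding pDCs than a later one in both mangabeys and macaques.

4. Run an mRNA time course that includes 2 hours, 4 hours and the next morning. It will show when mandrill cells are induced, although it won't prove that they make protein.

5. Divide draws from several animals of each species, processing half immediately and half after 4 hours. Block each half at 2, 4 or 8 hours, and look for conditions that improve staining without adding background.

If fresh cells lose signal with later blocks, keep the early one. If only the wait matters, keep your normal block time and put your effort into fast handling. Call mandrills poor producers only if promptly processed cells remain weak across animals at their best block time.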